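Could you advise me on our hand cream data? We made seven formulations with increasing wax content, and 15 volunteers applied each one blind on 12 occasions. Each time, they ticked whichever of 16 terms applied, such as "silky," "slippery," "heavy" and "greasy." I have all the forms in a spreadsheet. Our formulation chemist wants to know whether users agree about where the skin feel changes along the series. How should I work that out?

People can notice the same change and tick different words for it. One volunteer's "silky" may become "heavy" at the very wax level where another's "slippery" becomes "greasy." A term-by-term correlation gives them no credit for that, even after you remove each term's baseline. You therefore need to compare how far apart each person places the creams.

Give every volunteer a table of seven creams by 16 terms, holding the fraction of applications on which each term was ticked. For each pair of creams, subtract the rows, square the differences, add them and take the square root. Reducing the table to its main principal components first would change little. You now have 21 distances per volunteer. Calculate Pearson's r between these sets for every two volunteers, and report the mean with an interval from jackknifing volunteers.

If agreement is low, check for noise by correlating each person's distances from random halves of their applications. Their reliability is roughly 2r/(1+r). If agreement is high, plot the distances and see whether it survives within the thin creams and within the thick ones.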